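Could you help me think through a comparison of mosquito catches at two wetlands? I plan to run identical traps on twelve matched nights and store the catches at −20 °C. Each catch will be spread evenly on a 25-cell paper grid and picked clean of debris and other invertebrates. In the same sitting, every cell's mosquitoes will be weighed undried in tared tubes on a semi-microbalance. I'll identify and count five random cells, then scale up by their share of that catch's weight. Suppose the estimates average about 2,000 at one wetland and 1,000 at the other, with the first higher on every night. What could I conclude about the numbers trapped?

You could conclude that your traps caught roughly twice as many mosquitoes at the first wetland, and consistently caught more there over the nights sampled.

Your estimate is the number counted divided by the fraction of the catch's weight in those five cells. It works provided that the counted mosquitoes have about the same average weight as the rest of that catch, which random selection from an evenly spread, cleaned sample should achieve. You would typically be counting about 400 and 200 insects per catch, so the subsampling error should be roughly a few per cent.

Weighing them undried might seem risky because water content varies, but any moisture difference between nights or wetlands affects the subsample and its whole catch alike, and cancels in the ratio. To create a twofold difference, the counted mosquitoes would have to be, for example, half as heavy as their neighbours on the same grid, repeatedly and at only one wetland. Random cells weighed in the same sitting will not behave that way.

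The consistency is also persuasive. If either wetland were equally likely to come out higher, and nights were independent, twelve out of twelve in either direction would occur about once in 2,000 trials. Report the approximately twofold difference with a confidence interval calculated from the twelve nightly log ratios.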